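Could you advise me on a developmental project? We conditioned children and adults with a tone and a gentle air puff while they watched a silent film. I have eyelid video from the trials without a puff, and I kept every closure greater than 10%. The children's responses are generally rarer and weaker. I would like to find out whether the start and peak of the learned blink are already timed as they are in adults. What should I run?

Start with a scatterplot of closure size against latency for each age group. Your 10% rule lets in little lid flickers unrelated to the tone. Since the children give fewer learned blinks, flickers will be a bigger fraction of their data, and a direct comparison could make both start and peak seem immature.

For your main test of each outcome, enter closure size trial by trial:

`latency ~ age_group + amplitude + (1|participant)`

Add session terms if people came repeatedly. Check that children and adults share a range of sizes, and also present the fit without amplitude, because adjustment can absorb real developmental change.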